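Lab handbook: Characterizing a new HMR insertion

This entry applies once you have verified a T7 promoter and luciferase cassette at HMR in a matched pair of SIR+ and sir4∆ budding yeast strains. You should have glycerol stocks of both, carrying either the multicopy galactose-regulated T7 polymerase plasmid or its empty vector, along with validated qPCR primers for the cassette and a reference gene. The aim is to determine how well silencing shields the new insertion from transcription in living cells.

The first four steps matter most. Growing cells in galactose throughout is convenient, but silenced chromatin becomes leaky under lengthy polymerase exposure. Expect that shortcut to turn very strong repression into something near two- or threefold.

1. Revive the stocks on selective plates without galactose, so that exposure does not begin early.
2. Grow three separate overnight cultures of each at 30°C in selective synthetic medium containing 2% raffinose. Glucose at this stage would slow induction.
3. Dilute to OD600 0.15 in raffinose medium, grow to 0.7, and remove a time-zero sample. Bring galactose to 2% from a prewarmed 20% stock. This gives exposure a known start.
4. Collect at 30 minutes and at 1, 2, 4 and 8 hours, holding OD600 at 0.7–0.8 with warm galactose medium. The series separates early protection from later leakage.
5. Immediately pellet and snap-freeze separate RNA and protein portions, and keep them at −80°C to preserve each time point.
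6. Assay total RNA by RT-qPCR with random primers. Oligo(dT) may miss many T7 transcripts, and they should not be expected to yield active luciferase.
7. Immunoblot for polymerase across both series to rule out uneven expression. Assay the empty-vector strains too, because unsilenced HMR has background transcription.
8. Serially dilute sir4∆ RNA to locate the detection limit. A SIR+ value beneath it allows only an "at least" estimate of repression.
9. Calculate repression at each time as (cassette/reference in sir4∆) ÷ (cassette/reference in SIR+). Use two hours if the mutant is well induced and SIR+ has barely risen. Verify this for every new construct, since experience with other designs is limited.
10. Record the induction time with the result, because the ratio changes over time. Describe it as repression of T7 transcription, as the assay does not identify the blocked step or predict how other promoters behave.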